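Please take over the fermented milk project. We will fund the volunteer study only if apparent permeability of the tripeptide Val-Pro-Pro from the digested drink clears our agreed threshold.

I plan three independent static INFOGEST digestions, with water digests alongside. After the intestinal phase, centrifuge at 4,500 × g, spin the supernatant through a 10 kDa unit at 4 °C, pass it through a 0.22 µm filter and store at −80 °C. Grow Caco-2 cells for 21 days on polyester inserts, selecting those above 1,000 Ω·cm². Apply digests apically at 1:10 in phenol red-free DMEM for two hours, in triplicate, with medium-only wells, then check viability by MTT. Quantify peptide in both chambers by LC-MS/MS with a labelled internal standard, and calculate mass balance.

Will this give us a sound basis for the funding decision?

A digest brings much more to the monolayer than the pure compound in buffer for which Caco-2 permeability assays were designed. Pancreatic proteases are one concern, but your 10 kDa step should remove most of them while letting the tripeptide through. Tenfold dilution should ease osmotic stress, and the labelled standard addresses ion suppression. Longer casein fragments could release extra Val-Pro-Pro at the brush border, although substantial production should appear as excess recovery in your mass balance.

Bile salts and fatty acids are harder to dismiss, because they are small enough for some to pass the filter. INFOGEST uses about 10 mM bile salts, so a rough upper estimate after dilution is 1 mM, accompanied by whatever medium-chain fatty acids come through from milk fat. These can loosen tight junctions without killing cells. Val-Pro-Pro is thought to cross largely between cells, and at a low rate, so modest loosening could multiply its apparent permeability. These monolayers also lack the protective mucus of the intestine.

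None of your checks would reveal that. Resistance above 1,000 Ω·cm² describes the barrier before exposure, MTT reports metabolism, and mass balance can be perfect when peptide passes through a leak. Water digests and medium-only wells contain essentially no Val-Pro-Pro, so they cannot show increased passage. The risk is a reproducible result that clears your threshold because the preparation weakened the barrier.

I would make one addition before letting this decide the funding: measure barrier integrity during exposure in the same inserts, using Lucifer yellow flux supported by resistance readings at the end of the two hours. Accept permeability values only where these match the medium-only wells within preset limits, diluting the digest further if they do not. Results with filtered digests differ between laboratories, so I am unsure whether leakage will occur at 1:10, but confident that the present design could miss it.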